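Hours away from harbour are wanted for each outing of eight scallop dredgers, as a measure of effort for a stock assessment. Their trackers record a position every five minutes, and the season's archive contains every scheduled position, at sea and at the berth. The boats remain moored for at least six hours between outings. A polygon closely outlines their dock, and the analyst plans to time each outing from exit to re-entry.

Polygon crossings miss a port call only when no position falls within it, as happens when trackers go silent at the dock. Such calls must be inferred from distance, speed and gap length. Here, every scheduled position exists. A stay of length T sampled at interval Δ leaves about T/Δ records, so six hours at five-minute spacing leaves at least 72. No call can be hidden, and each crossing is bracketed within five minutes. The analyst should proceed as planned, subtracting exit time from re-entry time, with an error of at most about ten minutes.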